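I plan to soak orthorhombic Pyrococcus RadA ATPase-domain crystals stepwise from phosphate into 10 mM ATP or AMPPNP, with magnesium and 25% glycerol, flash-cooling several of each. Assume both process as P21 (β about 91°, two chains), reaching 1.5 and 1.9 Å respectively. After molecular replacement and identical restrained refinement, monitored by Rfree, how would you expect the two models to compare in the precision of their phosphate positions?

Let's start by counting observations. For similar cells, reflections scale as the inverse cube of resolution, so 1.5 Å gives us about twice as many as 1.9 Å for essentially the same number of atoms. With roughly 4,000 atoms, about 70,000 versus 35,000 reflections and Rfree in the low 0.2 range, we estimate average coordinate errors of roughly 0.07 and 0.15 Å.

Could twinning upset that? A drop from orthorhombic to monoclinic symmetry can produce two domain orientations. But with β one degree from 90°, their lattices diverge by about two degrees. At 2 Å, that displaces reflections by up to roughly 0.02 Å⁻¹, comparable to the spacing between spots, so we would expect split spots or a second lattice more than hidden, exact overlap. To reverse the ranking, we would need substantial untreated twinning mainly in the ATP crystal, and nothing here suggests that. The images and an L-test will check it.

Now we consider whether the sites fill. A 100 µm crystal holds roughly 30 pmol of protein, against 10 nmol of nucleotide in a microlitre, so supply is ample and diffusion should take minutes. Once phosphate is washed out, 10 mM should saturate even a site with an affinity of several hundred micromolar. Hydrolysis should be slow in a monomeric hyperthermophile domain at room temperature, lacking the neighbouring subunit's catalytic contribution. Omit density and B factors will show whether the γ-phosphate is fully present.

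We should therefore expect the ATP model to have the more precise phosphate positions, by roughly 1.5- to 2-fold. Well-ordered phosphorus atoms scatter strongly and should beat the average, at roughly 0.03 to 0.05 Å for ATP and 0.05 to 0.1 Å for AMPPNP. The AMPPNP oxygens will lean more on restraints, and we shouldn't interpret differences of only 0.1 to 0.2 Å between the models.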